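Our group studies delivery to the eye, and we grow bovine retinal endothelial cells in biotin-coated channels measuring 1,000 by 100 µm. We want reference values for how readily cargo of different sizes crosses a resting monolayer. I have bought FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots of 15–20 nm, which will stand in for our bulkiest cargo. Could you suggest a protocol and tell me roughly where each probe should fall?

Most people would begin by drawing one curve of permeability against size, with the dots at the bottom. That could underestimate them more than tenfold. Such a curve holds only for probes using the same pathway. Proteins are sieved at junctions, whereas these dots appear to pass through the cells, which offer much more area.

As a starting guess, put the dots at about four times avidin and the large protein at about a third of avidin. Support for this is narrow, and retinal cells may differ, so measure the pathway along with the rate.

1. Use unseeded channels to verify that brightness scales with concentration and that binding capacity far exceeds the expected delivery, especially for the dots.

2. Introduce about 0.1 µM probe in 1% albumin over the monolayer and measure the luminal intensity, I₀.

3. At two-minute intervals for about twenty minutes, briefly wash out free probe and measure the substrate intensity, I.

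4. Fit the slope and calculate P = (dI/dt)(V/A)/I₀. Both intensities must report amounts in one segment. Your V/A, from ab/[2(a+b)], is about 0.0045 cm.

5. Superimpose the deposits on cell outlines and nuclei. Border lines and corner spots mean junctional passage, while a haze across cell bodies suggests passage through them. End with 10 nM platelet-activating factor to bring out the faint protein leak sites.

6. Repeat the dot run without biotin, or remove the cells afterward. Dots lodged in thin cytoplasm can mimic captured ones, so call their permeability apparent until capture is confirmed.

7. Stain the glycocalyx with lectin, since damage to it may raise dot flux severalfold with little effect on avidin.

Build your size comparison from the proteins and report the dots separately. Their behavior may depend on their coating, though that is unproven, so they cannot stand in for other cargo merely because the diameters match.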